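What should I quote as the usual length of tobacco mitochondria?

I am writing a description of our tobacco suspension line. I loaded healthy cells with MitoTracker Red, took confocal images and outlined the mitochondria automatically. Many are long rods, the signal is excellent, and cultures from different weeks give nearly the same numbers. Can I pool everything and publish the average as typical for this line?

That average could pass off an effect of staining as normal anatomy. In Arabidopsis, MitoTracker Red can make mitochondria look larger and longer than fluorescent protein markers do. Your weeks would agree regardless, since all received dye. The evidence is thin and may not carry over to tobacco, so check your own cells.

Get the typical length from an unstained line stably expressing matrix-targeted GFP. Tags can also alter shape, so confirm it with an outer membrane marker.

To test the dye, divide independent reporter cultures into stained and solvent-only portions, handled alike. Segment the GFP channel identically in both. Average the per-culture median lengths for each treatment, then compute percentage bias as 100 × (stained / mock − 1), with a confidence interval across cultures. If there is bias, use less dye for less time and repeat. Trust the protocol only once that interval rules out any difference that would change your description.

Until then, call your numbers lengths of stained mitochondria, and say that they may exceed native length.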